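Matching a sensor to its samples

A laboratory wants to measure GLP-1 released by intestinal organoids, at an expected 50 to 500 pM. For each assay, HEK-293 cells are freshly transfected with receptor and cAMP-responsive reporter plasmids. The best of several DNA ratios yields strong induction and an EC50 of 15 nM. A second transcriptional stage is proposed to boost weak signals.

Before adding a stage, integrate the receptor with a selectable transposon, select for about ten days, and determine EC50 in the surviving pool. The reporter can still be transfected. Transient co-transfection can inflate EC50 more than a hundredfold, probably through cell-to-cell differences in plasmid load that persist at any DNA ratio. How widely this holds is uncertain, so assay both formats together. If the pool gives graded responses across 50 to 500 pM, all above the vehicle mean plus three standard deviations, the extra stage is unnecessary.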